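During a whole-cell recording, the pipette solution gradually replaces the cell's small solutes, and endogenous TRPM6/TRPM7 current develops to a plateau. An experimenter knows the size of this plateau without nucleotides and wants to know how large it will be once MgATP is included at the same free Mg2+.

Describe inhibition by letting the ratio of blocked to remaining current equal (C/K)^h, where C is MgATP and K is its IC50. Assuming complete block at saturation, (I0 − I)/I = (C/K)^h, so I = I0 / (1 + (C/K)^h).

The insensitivity reported after overexpression would make K effectively infinite and I equal to the nucleotide-free I0. Native TRPM6 only lifts K from about 1.5 to 3.2 mM in mouse trophoblast stem cells. With h = 1.8, 5 mM leaves about 30%. Choose C from this curve, and verify it with interleaved recordings in other cell types.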